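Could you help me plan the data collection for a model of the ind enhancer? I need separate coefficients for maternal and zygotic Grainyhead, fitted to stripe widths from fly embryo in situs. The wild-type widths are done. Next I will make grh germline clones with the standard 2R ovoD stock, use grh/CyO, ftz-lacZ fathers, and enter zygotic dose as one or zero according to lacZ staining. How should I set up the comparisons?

Both coefficients depend on changing the genetics first. That ovoD chromosome is lethal over grh, probably because it disrupts the gene. Induce clones over a matching FRT ubi-GFP chromosome and select GFP-negative embryos by hand before fixation. Estimate the maternal term using wild-type fathers.

For the zygotic term, don't code unstained embryos as zero. Without maternal grh, ftz-lacZ may go undetected, so up to half could carry functional grh, blurring the contrast. Use a marker that you have confirmed labels half the clone-derived embryos, or leave that coefficient unestimated.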